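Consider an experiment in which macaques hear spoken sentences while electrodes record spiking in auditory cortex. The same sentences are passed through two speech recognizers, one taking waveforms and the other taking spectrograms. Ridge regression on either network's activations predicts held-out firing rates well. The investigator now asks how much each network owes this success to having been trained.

The answer depends heavily on what represents the untrained network. Permuting the learned weights is tempting because it preserves their distribution. Yet it can discard information about the sound, possibly through saturation, and every point the control loses is then credited to learning. Small default weights usually preserve most of that information.

Build each control, therefore, by instantiating the architecture with default initialization under several seeds. Retain the fixed preprocessing, but import no learned weights or normalization statistics. Then regress the firing rates directly on each network's input, using identical lags. Early untrained layers should roughly equal this score, and a large deficit calls for inspecting them for saturated or silent units.

The training benefit is the trained score minus the mean untrained score. Present it alongside the best spectrogram regression, selected on validation data from options including a cochleagram and log-mel features. Expect a much larger benefit for the waveform network, which probably has to learn something resembling a spectrogram.

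The cost of permutation has been little tested across architectures. Scoring both controls reveals whether it matters for yours.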